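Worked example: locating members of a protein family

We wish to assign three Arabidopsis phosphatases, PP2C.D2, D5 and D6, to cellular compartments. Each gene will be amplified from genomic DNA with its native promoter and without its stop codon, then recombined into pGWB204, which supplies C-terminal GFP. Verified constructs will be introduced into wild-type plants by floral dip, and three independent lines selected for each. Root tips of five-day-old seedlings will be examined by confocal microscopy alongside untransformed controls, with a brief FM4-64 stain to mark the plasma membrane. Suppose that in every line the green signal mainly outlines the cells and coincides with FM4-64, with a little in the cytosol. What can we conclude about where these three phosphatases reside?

A green outline can mislead in highly vacuolated plant cells, where the cytosol and tonoplast are pressed against the cell surface. Root tip meristem cells, however, are rich in cytoplasm. A soluble protein would fill them, and a tonoplast protein would outline small internal vacuoles. FM4-64 does eventually reach those membranes, but after a brief stain it marks mainly the plasma membrane, so the overlap is informative.

The fusion could also misplace the proteins, through excess expression or by masking a C-terminal targeting signal. Native promoters and agreement among independent lines make an expression artefact unlikely. Masking would have to redirect most of each protein to the cell surface, and I see no reason to expect that here. A plasma membrane location also fits the established role of PP2C.D phosphatases in regulating the proton pumps there.

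We can conclude that PP2C.D2, D5 and D6, as reported by their GFP fusions, reside predominantly at the plasma membrane in seedling root tip cells. The faint internal signal is consistent with a minor cytosolic pool, although a little cleaved GFP could contribute. The images do not tell us how the proteins attach to the membrane.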